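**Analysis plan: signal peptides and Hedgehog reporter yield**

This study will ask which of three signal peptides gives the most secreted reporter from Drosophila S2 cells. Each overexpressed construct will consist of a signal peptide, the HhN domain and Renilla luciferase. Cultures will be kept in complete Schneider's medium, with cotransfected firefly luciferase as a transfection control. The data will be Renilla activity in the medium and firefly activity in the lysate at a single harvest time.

The standard medium will be used unchanged. Cholesterol supplementation is called for when S2 cells overexpress full-length Hedgehog fusions, whose cleavage and secretion both rise with it. All three constructs here are truncated HhN fusions, which have no self-cleavage step and are secreted no better with added cholesterol.

For each well, background-subtracted Renilla activity in the medium will be divided by background-subtracted firefly activity. Replicate wells will be averaged within each independent transfection. The signal peptide with the highest mean across transfections will be adopted for reporter production.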